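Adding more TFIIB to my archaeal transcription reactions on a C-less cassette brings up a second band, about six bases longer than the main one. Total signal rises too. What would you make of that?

I'd first suspect readthrough at the end of the cassette. More TFIIB (TFB) gives more transcription, which can make an existing minor product visible. A trace of CTP, or misincorporation, lets some polymerases pass the first C position and stop at the next. Check whether that next C lies about six bases downstream, and quantify the upper band as a fraction of the total across your titration. A constant fraction means you are simply seeing more of everything.

If the fraction rises, the TFB prep may be bringing in nucleotides, or the extra factor may be supporting a weaker upstream start. The latter is plausible because TFB helps position the start site, but it requires that the extra upstream stretch contain no C.

The quickest test is to run low and high TFB with and without a chain terminator such as 3′-dCTP, starting around 50 to 100 µM. Readthrough should collapse into a band one base longer than your main product, whereas two starts will still give two bands six bases apart. If the result is ambiguous, do primer extension on unlabeled reactions to see whether there is one 5′ end or two.

For readthrough, use fresh, highly purified NTPs, shorten the incubation and keep the terminator in. Desalt or dialyze the TFB if the effect tracks with the amount added. For a real second start, use the lowest TFB concentration that gives adequate signal, and look for an overlapping TATA-like element that you could mutate. In either case, make up each reaction with TFB storage buffer so that salt and glycerol stay constant across the titration.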